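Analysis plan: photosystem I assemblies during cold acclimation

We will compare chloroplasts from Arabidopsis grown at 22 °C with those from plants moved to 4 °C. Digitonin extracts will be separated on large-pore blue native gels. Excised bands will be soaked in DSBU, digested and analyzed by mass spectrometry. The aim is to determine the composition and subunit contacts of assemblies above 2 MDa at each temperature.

Extraction will proceed with digitonin as usual. Its recovery drops when chloroplasts are cross-linked before solubilization, in which case 1% SDS is the better extractant. Here DSBU is first applied to excised bands, so it cannot hinder extraction, and the complexes need a mild detergent to survive the run. We will therefore solubilize equal chlorophyll amounts, retain Coomassie in the sample and cathode buffer, and compare iBAQ intensities of matching bands between temperatures. Proposed contacts will require interprotein cross-links.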